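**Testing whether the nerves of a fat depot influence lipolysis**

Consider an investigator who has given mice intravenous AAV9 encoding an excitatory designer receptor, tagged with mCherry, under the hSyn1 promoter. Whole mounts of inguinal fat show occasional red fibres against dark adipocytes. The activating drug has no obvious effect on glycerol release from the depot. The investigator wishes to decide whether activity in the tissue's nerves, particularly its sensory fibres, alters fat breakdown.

A negative functional result is interpretable only if the receptor reached the relevant axons. After systemic AAV9 delivery, hSyn1 can leave both the tyrosine hydroxylase (TH) and CGRP populations of this depot unlabelled. Most local nerves contain synapsin 1, but the short promoter fragment need not behave like the native gene. Nor should antibody amplification be relied upon, since anti-GFP staining fails to recover these axons with a GFP reporter. The work should therefore proceed in five stages.

1. Co-stain the existing whole mounts for mCherry, TH and CGRP. If the two classes lack the tag, the glycerol result says nothing about their function.
2. Change the promoter, which is the decisive step. Give pilot mice 1e12 vector genomes (vg) of an AAV9-EF1α reporter retro-orbitally and wait four weeks. EF1α reaches both classes with less non-neuronal expression than CAG.
3. Determine the reporter-positive fraction of each class in bundles, around vessels and in the parenchyma. Score segments clear of labelled cells, and use saline-injected tissue to judge autofluorescence. TH does not prove sympathetic identity, because some sensory neurons express it.
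4. Restrict the receptor genetically, since EF1α is also active outside neurons. Inject about 3e11 vg of PHP.S carrying a Cre-dependent EF1α construct into the depot of Nav1.8-Cre mice. Repeat the coverage measurement, include Cre-negative animals, and inspect adipocytes for leak.
5. Compare drug with vehicle in receptor-bearing and reporter-only mice. Plan conservatively for expression in around 30% of the targeted axonal area, which means that a null result still cannot exclude a role for these fibres.

The promoter ranking rests on limited qualitative evidence, and laboratories disagree about it. The staining in stages 1 and 3 establishes whether it applies to the animals at hand.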